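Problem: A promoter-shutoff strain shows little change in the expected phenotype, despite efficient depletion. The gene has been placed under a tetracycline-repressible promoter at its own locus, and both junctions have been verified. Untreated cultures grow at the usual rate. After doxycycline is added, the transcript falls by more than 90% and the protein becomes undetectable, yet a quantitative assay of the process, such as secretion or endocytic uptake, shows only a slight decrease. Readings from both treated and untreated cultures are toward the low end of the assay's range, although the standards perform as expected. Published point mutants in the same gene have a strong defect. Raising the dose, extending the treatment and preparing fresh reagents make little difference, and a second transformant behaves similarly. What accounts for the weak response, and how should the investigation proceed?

The untreated strain is most likely already deficient. Replacing the native promoter can change the level or timing of expression even without doxycycline, and the result may support growth while falling short of what the assayed process needs. Low readings in both cultures, with good standards, suggest that most of the activity was lost before treatment. A second transformant would share that defect, and more doxycycline could not widen the difference.

The quickest test is to assay the unmodified parent beside the shutoff strain, each with and without doxycycline, including a published point mutant and a background control, such as uptake on ice. Compare transcript and protein with the parent too, since a 90% fall says nothing about the starting level. A normal transcript level does not guarantee normal function, however, so let the assay decide.

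If the parent reads high and the untreated strain resembles the mutant, add back the gene under its own promoter to confirm the cause. Report both untreated and depleted activity relative to the parent, since the difference between them understates the gene's role. Low expression calls for a stronger regulated promoter or, preferably, a degron at the native locus, checked for normal activity before induction. If the protein is instead overproduced, which can also disrupt trafficking, use a weaker promoter or titrate doxycycline to reach the native level. Failure to rescue an underexpressing strain suggests an effect on a neighbouring gene, a problem with the transactivator background or a faulty add-back.

If the parent also reads low, suspect the assay conditions or strain background, because standards validate only the detection step. Optimise cell number, growth phase and incubation time until parent and mutant separate clearly.

Only if the depleted strain performs nearly as well as the parent, while the mutant is clearly defective, do other explanations take priority. Undetectable residual protein may suffice, a paralogue may compensate, or the point mutants may interfere with the process in ways that absence does not. A deletion, if viable, or a degron combined with the shutoff tests the first. If the null is also normal, delete the paralogue and rebuild a point mutation in the same background.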